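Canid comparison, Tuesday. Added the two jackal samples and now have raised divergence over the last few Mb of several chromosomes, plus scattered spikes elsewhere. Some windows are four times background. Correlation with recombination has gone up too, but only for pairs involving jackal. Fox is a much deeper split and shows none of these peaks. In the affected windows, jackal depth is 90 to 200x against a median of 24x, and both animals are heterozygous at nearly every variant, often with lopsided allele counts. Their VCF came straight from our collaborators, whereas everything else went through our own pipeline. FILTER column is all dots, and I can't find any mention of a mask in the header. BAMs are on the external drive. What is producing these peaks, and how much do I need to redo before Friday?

The peaks are almost certainly collapsed repeats and duplications left in an unfiltered jackal VCF. Reads from several copies pile onto one locus, giving four to eight times normal depth and lopsided false heterozygotes. Canid chromosome ends are both repeat rich and highly recombining, which would explain the stronger correlation. Fox went through our filters, so it stays clean.

I only need to redo the two jackals and the comparisons involving them. Today's quick test is to mask sites above about twice median depth (48x) in either animal on one affected chromosome, apply our usual masks and replot. The peaks should largely vanish.

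For the proper fix, I'll copy the BAMs locally, check their headers match our reference, and start our calling and filtering tonight. A different assembly means remapping first. Masked sites must leave the callable denominator too, or divergence will come out too low. On Wednesday I'll rerun the jackal windows and recombination correlations, leaving Thursday for figures and checking surviving peaks in IGV. If all species share one callable mask, the other pairs need their windows recalculated, but no new calling.

If calling won't finish in time, I'll filter their VCF, build a callable mask from the BAMs with mosdepth, and label Friday's results provisional. I'll also ask the collaborators today whether they sent raw calls.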